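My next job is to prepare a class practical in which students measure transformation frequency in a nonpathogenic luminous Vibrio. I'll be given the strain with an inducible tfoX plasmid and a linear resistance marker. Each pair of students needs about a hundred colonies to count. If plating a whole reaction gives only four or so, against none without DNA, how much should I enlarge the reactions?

Twenty-five times the volume would use a lot of DNA and leave the frequency just as poor. A trickle of real transformants makes me wonder about QstR, the other regulator needed with TfoX, which can be the bottleneck. I'll rehearse with the current plasmid beside one expressing both tfoX and qstR, such as pCS32. I'll use separate starter cultures, a DNA-free blank and a reliably transformable strain, and score resistant colonies over viable cells. A big increase decides it in favor of both genes. If there's no time to rehearse, I'll give the class the co-expression strain by default.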